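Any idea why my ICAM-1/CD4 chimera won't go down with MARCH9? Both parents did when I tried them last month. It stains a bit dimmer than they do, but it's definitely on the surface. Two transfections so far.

My best bet is the junction. MARCH9 is sensitive to the transmembrane region and nearby cytoplasmic lysines, so joining two good substrates can spoil their positioning. I'd check in this order:

1. Sequence the construct and compare it with both parents for lost lysines or altered spacing from the membrane.
2. Run both parents alongside it, with active and RING-dead MARCH9 or empty vector, gating on a ligase marker such as GFP. If the parents fail too, replace the ligase prep or cells.
3. Compare background-subtracted medians, since dim staining can hide a drop. A brighter fluorophore and 3:1 ligase to substrate DNA should help.

If only the chimera resists, move the junction outside the membrane, keeping one parent's transmembrane segment and tail intact. Keep the original, as it could help map recognition.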